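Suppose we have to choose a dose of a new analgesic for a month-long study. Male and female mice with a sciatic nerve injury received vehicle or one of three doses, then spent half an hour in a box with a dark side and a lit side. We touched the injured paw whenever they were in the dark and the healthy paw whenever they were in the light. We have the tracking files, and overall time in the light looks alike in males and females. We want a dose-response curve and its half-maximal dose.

Before you fit anything, ask what anchors that curve. It is the avoidance learned by vehicle mice, and one protocol can produce it in males yet fail in females. Similar session totals can hide this, because they mix learning with starting preference.

So cut each session into six five-minute bins, and subtract percent time in light in the first from that in the last. Look at vehicle males and vehicle females separately. Each group should favor the dark overall but climb toward the light. Check the mean shift, its confidence interval and how many animals rise.

If both climb similarly, you may pool, and build your curve from drug-minus-vehicle differences in shift. If one sex stays flat, no dose has anything to reduce there, and including it roughly halves your apparent effect. Show those data, call them inconclusive, and estimate the dose only for the sex that passed. Check crossings too, since a high dose may sedate.

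The evidence for failure in females is thin and the cause unknown, so let your own controls decide.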